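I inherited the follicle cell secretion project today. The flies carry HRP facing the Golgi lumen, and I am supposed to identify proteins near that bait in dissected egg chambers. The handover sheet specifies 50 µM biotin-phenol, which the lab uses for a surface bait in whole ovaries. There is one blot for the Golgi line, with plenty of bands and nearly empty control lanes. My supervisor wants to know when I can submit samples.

Can I borrow that dose? Both the compartment and the preparation have changed, so I cannot. It looks modest beside the standard 500 µM, but a Golgi bait can label mostly plasma membrane even at a few tens of micromolar. With enough excess, matrix micrometres away can dominate. Either outcome would give me this same blot, empty controls included.

I need pictures before I promise a date. I will try 50, 20, 10 and 5 µM, always loading for 30 minutes and reacting for one minute in 1 mM peroxide. Then I will stain HRP and biotin and trace their profiles through the full epithelium.

For every cell I will work out R = (Golgi signal − background) / (matrix signal − background). I must inspect the plasma membrane too, since R would miss biotin stranded there. I want high R and consistent staining that peaks on the bait.

My guess is around 5 µM, but the evidence behind that figure is slim. Samples go out once independent dissections show the channels matching.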